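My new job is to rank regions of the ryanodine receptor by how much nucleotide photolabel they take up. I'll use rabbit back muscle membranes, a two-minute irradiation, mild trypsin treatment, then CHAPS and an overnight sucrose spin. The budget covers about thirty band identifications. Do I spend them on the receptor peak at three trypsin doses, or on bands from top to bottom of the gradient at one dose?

A ranking assumes that I recover all the contenders equally well. If collection favors some, I end up ranking ease of recovery. I remember this from biofilm staining, where ethanol can leave more dye behind in treated films than in controls, erasing a real difference from the liquid that gets measured.

My peak would be that liquid. Any region that separates from the channel would slide down my list, and I might crown the runner-up. Three doses could all agree and all omit it.

In fact, the trypsinized receptor can travel like the intact one while most of a large, heavily labeled piece stays in the upper fractions, probably released by detergent. That's known for only one fragment, but one would spoil my ranking. I'll use one dose and examine every fraction plus the pellet, with and without competing nucleotide. The identifications go to competable bands wherever they lie, since competition alone won't distinguish receptor from calcium pump. I'll also label and digest purified receptor for a no-gradient lane, and account for its bands before ranking the summed signals.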